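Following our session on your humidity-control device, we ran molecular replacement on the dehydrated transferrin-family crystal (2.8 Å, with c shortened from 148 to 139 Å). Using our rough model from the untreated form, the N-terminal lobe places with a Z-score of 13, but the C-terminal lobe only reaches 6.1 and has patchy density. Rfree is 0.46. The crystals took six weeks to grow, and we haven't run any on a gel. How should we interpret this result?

The N-lobe is almost certainly placed, but treat the C-lobe as unconfirmed. A Z-score of 6.1 is marginal, though it can be right if the lobe adjoins the N-lobe with a plausible connection, and an Rfree of 0.46 fits a half-correct model. Most likely, the 6% shortening of c has moved the C-lobe and changed its cleft opening, so it no longer fits as one rigid body.

Fix the N-lobe and search with the C1 and C2 subdomains separately, trimming loops. Also try open and closed homologous lobes, which may outperform your rough model. If you have an experimental map of the untreated form, search with density cut from it too, which avoids the errors in your coordinates. Then refine all four subdomains as rigid bodies. A Z-score above 8, clean packing and a drop in Rfree of several points would confirm it. Because the lobes are homologous, check the connectivity to be sure they haven't swapped places.

The next possibility is that the C-lobe is disordered. Calculate a map from the refined N-lobe alone. Recognisable helices suggest a misplaced lobe, while a persistently empty space of the right size suggests disorder, in which case try gentler dehydration.

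Proteolysis is also worth excluding, since these proteins cleave between the lobes and six weeks is long enough, though it is less likely if untreated crystals from that batch show both. Run a few washed crystals on a gel beside the stock, looking for about 80 versus 40 kDa.

If the density remains poor, average between the untreated and dehydrated forms, with a separate operator for each subdomain. If you can't place the subdomains reliably, averaging the untreated form with a crystal whose cell differs by only 1 to 2% may give better density to search with.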